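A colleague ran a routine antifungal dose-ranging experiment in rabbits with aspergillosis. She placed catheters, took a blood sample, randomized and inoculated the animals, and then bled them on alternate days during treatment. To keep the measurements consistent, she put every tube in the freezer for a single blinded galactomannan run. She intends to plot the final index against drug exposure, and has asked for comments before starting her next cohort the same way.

The first sample was collected correctly, but it needed to be read before randomization. A rabbit can have a high galactomannan index without infection and keep it throughout, making an effective dose look useless. Subtracting the starting value is unreliable because high background hides change, particularly near saturation. By the time the freezer is opened, the animal cannot be replaced.

For the next cohort, she should assay during acclimatization, before placing catheters. She should fix a cutoff beforehand, starting at 0.5 and checking it against her uninfected stock, then rebleed positives and replace those confirmed. A further test within a day before inoculation must be back before she randomizes. Everything collected later can still go into one blinded run.

How often this happens is poorly established, so her stored baselines should guide how many spares she orders. For the completed cohort, she should remove the galactomannan data of baseline-positive rabbits while blind to treatment, retain their drug concentrations, report exclusions by group, and show the fit both ways.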